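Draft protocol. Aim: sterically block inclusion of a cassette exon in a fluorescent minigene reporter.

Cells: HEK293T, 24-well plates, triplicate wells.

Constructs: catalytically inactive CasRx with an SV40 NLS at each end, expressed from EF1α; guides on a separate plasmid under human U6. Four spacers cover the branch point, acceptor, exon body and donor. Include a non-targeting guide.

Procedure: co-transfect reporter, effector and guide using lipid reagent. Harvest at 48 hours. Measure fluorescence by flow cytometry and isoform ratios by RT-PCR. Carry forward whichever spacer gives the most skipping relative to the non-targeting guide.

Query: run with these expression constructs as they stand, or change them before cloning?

Steric control of splicing requires the effector and guide to meet the transcript in the nucleus. U6 guides are made there and largely stay there, while two SV40 signals should bring in enough CasRx. Nuclear confinement could be a handicap against a cytoplasmic message, but it suits a pre-mRNA target. EF1α and human U6 are both strongly active in HEK293T cells.

Catalytic inactivation raises the question of guide maturation. Mutating the HEPN nuclease sites removes target cleavage while preserving RNA binding and guide processing, so an ordinary direct repeat and spacer cassette should function. The collateral RNA degradation associated with active CasRx should also be absent, even against an abundant reporter.

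The next possibility is that binding alone is too weak, so that a repressor domain would be needed. Such a fusion might increase skipping, but the stated aim is steric blockade, and occupying a branch point or splice site is a credible way to achieve it. Individual spacers may fail through poor accessibility, which is what testing four positions addresses. Plasmid reporter expression could outpace the effector early on, leaving some fluorescent protein from unblocked transcripts at 48 hours. That would tend to shrink the apparent effect without eliminating it.

Finally, a guide bound to the exon body could remain on the mature message and alter fluorescence independently of splicing. The planned RT-PCR distinguishes that from real skipping, and the non-targeting guide accounts for the general burden of expressing the effector. Lipid delivery of three plasmids is routine in these cells.

None of these concerns justifies a redesign. The constructs can be cloned and run as they stand, with fairly high confidence that at least one spacer will produce measurable, probably partial, skipping.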